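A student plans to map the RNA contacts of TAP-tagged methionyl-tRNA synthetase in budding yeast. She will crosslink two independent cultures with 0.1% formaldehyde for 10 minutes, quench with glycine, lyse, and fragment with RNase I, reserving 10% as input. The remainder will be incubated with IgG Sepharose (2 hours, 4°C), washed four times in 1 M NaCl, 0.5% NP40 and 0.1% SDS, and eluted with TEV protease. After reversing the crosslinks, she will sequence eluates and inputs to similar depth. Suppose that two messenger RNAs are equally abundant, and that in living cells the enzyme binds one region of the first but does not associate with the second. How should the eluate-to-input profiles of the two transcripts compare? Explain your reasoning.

The first transcript should show a peak of eluate-to-input enrichment over the bound region, falling towards background elsewhere. The second should show a low, roughly flat profile.

Equal abundance gives the transcripts similar input coverage. Formaldehyde fixes the enzyme to its binding site, and RNase I separates that region from the rest of the message. Only the attached fragments are efficiently recovered with the tagged protein, so the peak's width reflects fragment length and the region protected.

Could the second RNA appear enriched by sticking to the beads or enzyme after lysis? It would have to survive four washes in 1 M salt and detergent without a crosslink, which is unlikely, and glycine quenching limits new crosslinks in the lysate. TEV cleavage adds selectivity by releasing the enzyme while leaving most bead-bound material behind. Some background reads will remain, but these should not resemble a strong local peak.

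Because the libraries are sequenced to similar depth, the ratios express relative enrichment. The peak should appear at the same position in both cultures.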